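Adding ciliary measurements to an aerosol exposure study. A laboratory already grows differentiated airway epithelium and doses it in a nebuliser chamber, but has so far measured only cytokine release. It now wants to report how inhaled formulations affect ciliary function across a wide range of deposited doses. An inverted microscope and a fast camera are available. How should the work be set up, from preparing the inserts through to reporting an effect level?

Film each insert before and after exposure, and relate changes in ciliary active area and beat frequency to measured deposited dose. Both are needed because frequency describes only the cilia still beating.

1. Use well-ciliated cultures, usually at least four weeks after airlift. Wash with warm PBS containing calcium and magnesium for about ten minutes, a day before dosing, to standardise mucus.

2. Run a range finder in tenfold steps, then six to eight doses at two- to threefold spacing. Aim for three inserts per dose in each of three donors.

3. Include untreated inserts, nebulised vehicle and a ciliotoxic control such as benzalkonium chloride. Keep nebulised volume constant, and check pH and osmolality.

4. Measure deposition in micrograms per square centimetre by assaying blank inserts or using a fluorescein tracer. A quartz crystal microbalance is convenient for particles, but also weighs dried salts.

5. Image at 37°C in a humidified enclosure after ten minutes of equilibration, since frequency is temperature sensitive. Use a 10x or 20x objective at 100 to 200 frames per second, recording about five seconds in five to ten preset fields away from the wall. Film at baseline and at 1, 4 and 24 hours, adding 48 hours for recovery.

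6. Analyse blind with fixed settings, using SAVA or a validated Fiji workflow. Set the noise floor with a fixed insert, and watch the top-dose videos because drifting debris can score as beating.

7. Collect medium for cytokines and LDH, and measure resistance and then resazurin viability after the final recording, since adding apical liquid disturbs the deposit.

8. Decide which inserts survived before fitting, because largely dead tissue can give plausible active area and frequency readings that understate toxicity. Where low viability is backed by high LDH or collapsed resistance, report the insert as cytotoxic and omit it from both fits. No cutoff is validated, so start at 50% of vehicle viability, check against pilot histology and lock it. Keep low active areas from survivors, but fit frequency only where beating is visible and above the noise floor.

9. Average fields within inserts, normalise to baseline and vehicle, and fit curves that account for donor. Report a benchmark dose with its lower confidence limit for a predefined change beyond control variation, such as a 20% loss of active area.

An ED50 is better for ranking formulations with complete curves. If too few doses remain to fit, give the highest no-effect and lowest effect doses. If nothing changes, report the highest deposited dose tested.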